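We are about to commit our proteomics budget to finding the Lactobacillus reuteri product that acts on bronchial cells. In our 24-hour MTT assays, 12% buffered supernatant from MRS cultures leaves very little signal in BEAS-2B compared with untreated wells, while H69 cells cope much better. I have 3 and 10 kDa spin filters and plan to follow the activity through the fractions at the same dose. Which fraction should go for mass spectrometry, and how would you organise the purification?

First establish that there is a bacterial activity to purify. Unused MRS could produce your pattern, since it takes only about 3% to halve the BEAS-2B readout and around ten times more for H69. Buffering leaves that toxicity in place. It also passes through both filters, so you could spend the budget chasing a broth ingredient. Simply adding a 12% broth control will leave too little signal to resolve anything extra.

1. Match sterile MRS to the supernatant's pH. Use your existing serum level, cell numbers and incubation time.
2. Make 2 mL of each at 4%, using 80 µL of sample and 1,920 µL of culture medium. Carry 1 mL into an equal volume repeatedly until you reach 0.0625%. Test both lines, giving H69 additional points up to about 40%. Do not skip the lowest doses, as they may be the only interpretable ones for BEAS-2B.
3. Work out viability from 100 × (treated − blank)/(untreated − blank). Mark the highest broth dose that keeps each line around 90%, and regard losses of 30% or more as cytotoxic. The tolerances I quoted are not well replicated and may depend on culture conditions.
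4. Below each mark, take supernatant viability over broth viability, and inspect both curves against untreated cells.
5. Assess bronchial selectivity where neither line is harmed by broth. You can also compare each line's broth-to-supernatant ratio of IC50 values, the doses giving half signal, with confidence intervals. Treat 12% purely as a link to your earlier plates.
6. If the curves overlap, postpone proteomics, because no bacterial toxicity has been demonstrated. If supernatant is reproducibly more potent, fractionate it alongside sterile broth and submit the fraction that outperforms its broth counterpart.

To test proteins or vesicles at greater exposure, dilute the 10 kDa retentate in RPMI. Expect BEAS-2B to tolerate several times more than with MRS as the diluent. This discards small metabolites, so an inactive retentate would not rule them out.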